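Half a percent of DMSO sounds like a trace, but it is 70 mM. In one enzyme assay, the product is detected as it expels a micromolar dye from a molecular cage. DMSO, though a poor guest, takes over the cage first, so reactions start dim and scarcely change.

Salt can be similarly intrusive. Citrate-stabilised gold nanoparticles make lipid vesicles leak in the saline used for osmotic balance, yet barely do so in low salt. Salt may stiffen the membrane or aggregate the particles. In each case, a routine component is concentrated enough to reshape the outcome.

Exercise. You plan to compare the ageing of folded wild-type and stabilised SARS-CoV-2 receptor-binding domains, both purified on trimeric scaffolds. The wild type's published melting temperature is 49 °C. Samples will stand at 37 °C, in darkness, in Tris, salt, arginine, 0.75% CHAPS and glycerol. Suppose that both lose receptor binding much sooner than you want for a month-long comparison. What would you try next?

Solution. Both samples share a solubility aid that hugely outnumbers the protein, so even modest affinity could move an equilibrium. As DMSO occupies the cage, CHAPS probably occupies hydrophobic surfaces uncovered by unfolding. As with salt and gold, the damage would need two things together, here detergent and warmth. Blaming the proteins alone would underestimate how long their folded forms last.

The wild type melts near 49 °C without detergent, but near 37 °C in 0.75% CHAPS. Even stabilised versions reach only about 43 °C there, leaving little margin. Other laboratories' findings are mixed, and some proteins melt higher in detergent, so test this explanation. Measure tryptophan fluorescence from 20 to 95 °C for both constructs, with and without CHAPS. Then repeat the ageing below the wild type's onset in the full formulation, at about 25 °C. Compare binding with a −70 °C reference on days 0, 1, 3 and 7. If heat was responsible, the early loss should disappear.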